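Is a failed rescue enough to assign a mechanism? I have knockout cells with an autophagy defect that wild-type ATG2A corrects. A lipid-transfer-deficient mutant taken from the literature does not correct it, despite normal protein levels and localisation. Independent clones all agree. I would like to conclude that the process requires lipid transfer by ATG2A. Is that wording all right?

That wording needs evidence that your exact mutant still tethers membranes. It could localise correctly yet fail to capture a second membrane, and every clone would share that fault. Such defects have been reported, though only briefly, in vitro and without quantification.

If nobody has checked, compare purified mutant and wild type for liposome capture onto membrane-coated beads, using subsaturating concentrations and a protein-free control. Measure transfer under matched conditions. Normal tethering with lost transfer supports your sentence. Otherwise, write that the result is "consistent with a transfer requirement, although impaired tethering remains possible."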